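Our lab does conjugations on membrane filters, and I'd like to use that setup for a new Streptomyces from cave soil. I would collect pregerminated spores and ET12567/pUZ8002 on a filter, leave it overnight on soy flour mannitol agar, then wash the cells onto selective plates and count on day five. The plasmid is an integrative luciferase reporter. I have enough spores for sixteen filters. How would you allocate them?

Lay half of your filters on casein starch agar and half on soy flour mannitol, with 10 mM MgCl₂ in both. Cells on a membrane still feed on the medium beneath, and mating medium can make the difference between plenty of exconjugants and none. Sixteen filters on one agar could all fail together. The evidence is slim and comes from direct plating, so this split is also your check.

Within each set of eight, assign four to your current donor and four to S17-1. Some isolates accept methylated DNA readily, and S17-1 can then outperform it tenfold or better. For each group of four, use one filter with 10⁷ spores, two with 10⁸, and one control with plasmid-free donor. Apply 10⁷–10⁸ washed donor cells and mate at 30 °C for 14–20 hours. Select on the matching agar with nalidixic acid and your plasmid's antibiotic.

Extend your five days to at least ten. Pick latecomers even if they look wet and lack spores, an appearance magnesium can cause. Streak them on selective medium without extra magnesium or calcium, then test integration by PCR.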